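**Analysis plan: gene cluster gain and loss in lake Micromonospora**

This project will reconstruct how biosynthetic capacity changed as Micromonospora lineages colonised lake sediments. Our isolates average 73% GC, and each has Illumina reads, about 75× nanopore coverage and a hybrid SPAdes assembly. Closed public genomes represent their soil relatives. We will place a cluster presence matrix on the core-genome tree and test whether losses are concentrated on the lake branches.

Every isolate will be reassembled from long reads alone before the matrix is scored. At this GC, hybrids can inherit short-read gaps large enough to remove entire clusters. Set against closed soil genomes, those omissions would imitate the evolutionary losses we are testing for.

We will confirm by subsampling that size and contiguity have levelled off. Pilon polishing with Illumina reads will follow, although it is optional for R10.4 data at about 40× or more.

Because the problem appears in some laboratories and not others, we will measure it per isolate as (long-read length − hybrid length) / hybrid length, after removing contaminants and duplicated ends. Both assemblies will be annotated, with clusters matched by nucleotide alignment and split calls merged.

Each apparent loss will be tested by mapping raw long reads to a genome carrying the cluster. Full coverage will be scored as present. Absence will require agreement between the long-read assembly and the reads, preferably with reads linking the flanks. Unresolved cases will enter the model as missing data.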